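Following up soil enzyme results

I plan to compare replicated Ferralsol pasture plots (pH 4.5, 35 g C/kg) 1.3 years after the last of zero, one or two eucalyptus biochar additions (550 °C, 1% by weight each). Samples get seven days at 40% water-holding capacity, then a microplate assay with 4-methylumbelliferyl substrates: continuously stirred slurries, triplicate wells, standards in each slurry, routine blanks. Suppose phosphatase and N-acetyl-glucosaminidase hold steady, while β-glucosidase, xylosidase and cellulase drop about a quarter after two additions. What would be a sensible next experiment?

Let's first ask whether the char could fake this drop. It can bind or quench methylumbelliferone, but our standards sit in each slurry and suffer essentially the same loss. All five assays also release the same fluorophore, so a 25% signal loss should not spare two of them.

Could it instead starve the enzymes of substrate? Assuming a typical 1 g of soil per 100 mL, a 200 µL aliquot holds 2 mg of soil and at most 40 µg of char. Beside that we put roughly 10–40 nmol of substrate, or 3–14 µg. Even with rate proportional to concentration, removing a quarter requires about 20–90 mg bound per gram of char, and more near saturation. That is a lot for char coated by 1.3 years in soil, and the chemically similar glucosaminide substrate shows no loss.

So we can reasonably read this as a real, selective fall in potential polysaccharide-degrading activity, and next ask whether it slows decomposition. We would incubate soil from each plot at the same moisture, with and without carbon-13-labelled cellulose or grass litter, for roughly six to eight weeks, following labelled carbon dioxide, enzymes, microbial biomass, dissolved organic carbon and pH. Unamended soil limed to match the twice-amended plots would test whether reduced acidity explains the shift. Slower release of labelled carbon would show that the enzyme drop matters for turnover, while a rapid enzyme rebound with equal decomposition would suggest that microbes had simply reduced their investment in those enzymes.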